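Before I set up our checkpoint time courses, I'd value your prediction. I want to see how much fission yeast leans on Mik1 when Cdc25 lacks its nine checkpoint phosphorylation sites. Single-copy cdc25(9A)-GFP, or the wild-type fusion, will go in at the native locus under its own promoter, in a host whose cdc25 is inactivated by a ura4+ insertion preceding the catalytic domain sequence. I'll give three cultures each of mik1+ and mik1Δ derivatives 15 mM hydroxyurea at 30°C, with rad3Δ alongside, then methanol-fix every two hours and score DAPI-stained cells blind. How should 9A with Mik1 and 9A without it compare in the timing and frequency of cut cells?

Most cells meeting hydroxyurea are in G2. They divide once normally, stall in the following S phase and activate Rad3 and Cds1. Cdc25(9A) escapes normal inhibitory phosphorylation, but Mik1 accumulates and keeps Cdc2 phosphorylated on tyrosine 15. Without Mik1, the still-growing cell depends largely on Wee1 and becomes increasingly likely to divide with unreplicated DNA. Prompt methanol fixation preserves that outcome.

The leftover catalytic sequence could matter if it produced an unregulated phosphatase. However, the ura4+ insertion separates it from its promoter and start codon, so it would need both cryptic transcription and translation at a substantial level. That is unlikely, and the wild-type fusion strains share the same remnant.

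The 9A mik1+ cells should therefore elongate and arrest much like the wild-type fusion, with few cuts through six hours and possibly slight leakage later. In 9A mik1Δ, cuts should appear at roughly four hours and reach tens of percent by six to eight hours, as a rough estimate, probably later and less completely than in rad3Δ. The wild-type fusion without Mik1 should show a milder defect, and the excess above it measures how much more heavily 9A cells depend on Mik1.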